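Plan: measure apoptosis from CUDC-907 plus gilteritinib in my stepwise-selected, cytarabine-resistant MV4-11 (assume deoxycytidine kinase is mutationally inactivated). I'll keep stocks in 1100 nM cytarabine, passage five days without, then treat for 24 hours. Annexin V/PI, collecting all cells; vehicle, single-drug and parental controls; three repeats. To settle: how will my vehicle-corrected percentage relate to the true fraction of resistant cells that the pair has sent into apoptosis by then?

I first need to know whether the cells will still be resistant after five days without cytarabine. A reversible adaptation might fade, but mutational loss of deoxycytidine kinase is inherited. Sensitive cells would have to survive 1100 nM cytarabine and then overtake the culture in roughly three to five doublings, which is implausible. The break simply clears residual drug, and neither test compound needs that kinase for activation.

Next I consider what the stain counts. Annexin V detects exposed phosphatidylserine, which doesn't depend on deoxycytidine kinase, and collecting everything retains the dying cells. I would miss cells that have committed to apoptosis but not yet exposed it, along with any that have disintegrated. At 24 hours, disintegration should be modest, provided the scatter gate includes shrunken cells. I would count both PI-negative and PI-positive annexin-stained cells, since early apoptotic cells progress to the latter state.

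Then there is the correction itself. If vehicle gives 5% and the pair gives 50%, subtraction gives 45%, whereas the fraction of otherwise viable cells affected is 45 divided by 95, or about 47%. With a healthy culture, that difference is small.

I expect your corrected percentage to be a good approximation of the true apoptotic fraction of resistant cells at 24 hours, probably slightly low. Calculate it as treated minus vehicle, divided by 100 minus vehicle, multiplied by 100. It describes apoptosis reached by that time, and eventual killing may be greater. The plan can stand as written.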